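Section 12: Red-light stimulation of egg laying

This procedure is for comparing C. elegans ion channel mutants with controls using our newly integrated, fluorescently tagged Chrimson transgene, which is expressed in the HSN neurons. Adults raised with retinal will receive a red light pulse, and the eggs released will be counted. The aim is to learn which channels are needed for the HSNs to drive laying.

1. Plan for one transgene copy. With the ChR2 integrant wzIs30, some homozygotes develop abnormal HSNs, while heterozygotes look normal. That comes from uncounted bench observations, and Chrimson insertions are untested, so assume neither safety nor damage. Matching the transgene across strains cancels only damage that is equal in each.
2. Build a homozygous transgenic strain and a nontransgenic partner for every genotype. Make both homozygous for all other mutations, so that recessive phenotypes survive the cross.
3. Mate transgenic males to partner hermaphrodites at 20°C and pick fluorescent daughters, since the marker identifies cross progeny. Cross afresh each time, because selfing restores homozygotes.
4. Examine HSN morphology in heterozygotes of each genotype, without selecting for healthy appearance, because this is a new transgene. Replace it if it leaves their HSNs abnormal.
5. Once the HSNs look normal, put late L4 heterozygotes on plates with and without retinal, to reveal any effect of light alone. Illuminate 24 hours later and compare the mutant and control egg counts.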